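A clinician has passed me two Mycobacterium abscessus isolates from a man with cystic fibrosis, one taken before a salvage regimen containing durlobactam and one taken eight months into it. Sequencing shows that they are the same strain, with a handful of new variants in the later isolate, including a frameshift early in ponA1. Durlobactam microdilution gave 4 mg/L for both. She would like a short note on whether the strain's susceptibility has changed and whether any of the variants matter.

I cannot dismiss that frameshift on the strength of matching broth values. Losing a drug target can confer resistance, and laboratory strains without PonA1 can have durlobactam agar MICs over sixteen times baseline while looking unchanged in broth. I need this pair on agar.

I will use 48-well plates of 7H10 containing twofold steps from about 1 to at least 128 mg/L, plus drug-free wells. Both isolates and the type strain go on together, as 15 µL spots at an OD600 of 0.05. After five days at 37 °C, I will read the lowest concentration stopping visible growth, using a locally validated temperature and endpoint and a preset rule for haze and single colonies. The type strain should give roughly 8 mg/L. A later-to-baseline ratio of at least four, confirmed independently, will count as reduced susceptibility.

Today's note will say that resistance is suspected and that broth cannot exclude it. I will add that the evidence comes from one strain background and that effects on combination therapy and outcome are unknown.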